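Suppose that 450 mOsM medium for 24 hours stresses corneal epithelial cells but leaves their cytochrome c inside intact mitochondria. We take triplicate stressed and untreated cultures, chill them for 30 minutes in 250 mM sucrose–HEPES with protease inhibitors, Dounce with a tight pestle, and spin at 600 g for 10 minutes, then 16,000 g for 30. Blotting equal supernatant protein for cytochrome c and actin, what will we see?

The step I would look at hardest is the chill, because your two cultures enter it from different starting points. The buffer is roughly 270 mOsM. Untreated cells arrive from about 300, whereas stressed cells have had a day to accumulate solutes and balance 450. Water enters in seconds to minutes, while solute release is slow on ice, so the osmotically active volume could rise roughly 1.7-fold in stressed cells against 1.1-fold in controls. If that burst outer mitochondrial membranes, the preparation itself would create apparent cytochrome c release.

The shift is equivalent to putting ordinary mitochondria into about 180 mOsM. Extensive outer membrane rupture generally needs something nearer 100 mOsM or below, roughly a threefold drop, because the expanding matrix first takes up the cristae and intermembrane spaces. Your low-salt buffer also favours cytochrome c staying electrostatically bound to the inner membrane. Swelling plus a tight pestle could damage a minority of mitochondria, but wholesale release is unlikely.

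Swollen cells may also break more readily, perhaps giving substantially more cytosol per culture. Equal protein loading largely cancels this, since both lanes then represent similar amounts of broken cells. The 30 minutes at 16,000 g is ample to pellet intact mitochondria.

I would therefore expect similar actin bands and faint or undetectable cytochrome c in both supernatants, with most of it remaining in the pellets. Any small excess is likelier to be in the stressed lanes, and a rough change from 2% to 4% leakage could look like a doubling on a long exposure. Run proportional amounts of pellet alongside to keep that in scale. If an excess appears, repeat with the stressed cells' buffer brought to 450 mOsM with sucrose before attributing it to release in living cells.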